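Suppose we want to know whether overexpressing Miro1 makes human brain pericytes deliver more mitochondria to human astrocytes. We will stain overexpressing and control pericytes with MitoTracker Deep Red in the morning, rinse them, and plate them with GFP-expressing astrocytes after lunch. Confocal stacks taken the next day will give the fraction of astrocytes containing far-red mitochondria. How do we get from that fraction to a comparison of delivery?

The usual approach counts every far-red astrocyte as a recipient, but pericytes mixed soon after staining also pass dye passively.

Consider how the image arises. An astrocyte's far-red signal is a sum:

signal = background + dye in donated mitochondria + passively acquired dye

A co-culture with unstained pericytes gives the background. The other two terms share a color and can share a location, since leaked dye could label the astrocyte's own mitochondria. A stack therefore cannot separate them, and dividing the Miro1 result by the control result does not cancel an added term.

It follows that the passive term must be made small before the cells meet. It depends on washout time, and after about 24 hours it is virtually absent in these cells, while donor mitochondria remain visible.

So stain both pericyte groups a day ahead, using 100 nM dye in complete medium for 20 minutes. Wash extensively with PBS and five times with medium, then rest them in dye-free medium for about 24 hours. Rinse, trypsinize, wash each pellet twice, mix 1:1 with astrocytes, and compare the fractions from those cultures.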